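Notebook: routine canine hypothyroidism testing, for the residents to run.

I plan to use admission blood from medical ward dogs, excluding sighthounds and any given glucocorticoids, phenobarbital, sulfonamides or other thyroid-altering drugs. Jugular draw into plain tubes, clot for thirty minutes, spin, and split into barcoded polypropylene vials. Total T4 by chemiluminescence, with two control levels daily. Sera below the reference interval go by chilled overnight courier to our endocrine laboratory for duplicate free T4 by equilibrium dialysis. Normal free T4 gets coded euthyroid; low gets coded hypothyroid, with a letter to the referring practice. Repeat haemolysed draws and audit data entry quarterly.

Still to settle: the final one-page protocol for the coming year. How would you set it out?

Consider the dog at the moment we draw blood. It is ill enough to enter a medical ward, may have eaten little for days, and may be inflamed, dehydrated or in pain. Cytokines and its own cortisol suppress the thyroid axis and alter hormone binding, so total T4 often falls despite a healthy gland. Excluding sighthounds and interfering drugs removes other causes of low values, but leaves this one untouched.

Does equilibrium dialysis rescue us? It largely removes the effect of altered binding, and free T4 holds up better in mild illness. In more severe illness, however, free T4 itself can fall, although results on how often this accompanies a low total T4 are mixed across laboratories. Both assays could then accurately report the same temporary suppression. Because true hypothyroidism is uncommon among general admissions, these dogs could make up much of our positive group, and our letter could start unnecessary lifelong levothyroxine.

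The serum has an easier journey. Thirty minutes of clotting, polypropylene vials and chilled overnight transport are all suitable for T4. Prolonged warmth could raise measured free T4, but chilling addresses that. Daily controls and repeat draws for haemolysis cover ordinary analytical problems, though neither can tell us why a concentration is low.

I would set out the page as eligibility, sampling, assays and reporting, keeping the exclusions and laboratory steps, with two changes. First, we replace admission testing with sampling of stable dogs that have compatible signs, roughly four weeks or more after recovery from other illness. Suspected myxoedema coma would still need immediate senior assessment. Second, we code hypothyroidism and send the diagnostic letter only when low free T4 is supported by raised TSH. Since some hypothyroid dogs have normal TSH, discordant results are coded unresolved and retested. I am very confident that the original rule risks labelling sick dogs with normal thyroids as hypothyroid.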